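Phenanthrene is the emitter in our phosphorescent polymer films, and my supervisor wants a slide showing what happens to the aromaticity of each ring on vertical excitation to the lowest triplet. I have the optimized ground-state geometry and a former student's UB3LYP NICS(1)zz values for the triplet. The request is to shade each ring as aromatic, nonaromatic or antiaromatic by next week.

I should base the shading on CASSCF-GIAO with the entire π system active, which here means fourteen electrons in fourteen orbitals. In small acenes, UB3LYP inflates triplet NICS(1)zz by around 10–30 ppm against that standard, even with negligible spin contamination. A similar shift here could give a nonaromatic ring the antiaromatic color. Phenanthrene is angular, and I have little evidence on how well that range carries over, so recalculating is also my check.

I will optimize the triplet wavefunction at the existing geometry, identify it by symmetry and principal configurations, and evaluate the orbital part of −σzz at 1 Å above each ring. Clearly negative rings get the aromatic shade and clearly positive ones the antiaromatic shade. Those within a few ppm of zero stay neutral, with isotropic NICS(0) and NICS(1) as a cross-check.

If time runs out, I will match the student's settings in a UHF-GIAO run, which usually has the reverse bias. Shared verdicts go on the slide. Small values on either side of zero both get printed, marked as probably nonaromatic.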